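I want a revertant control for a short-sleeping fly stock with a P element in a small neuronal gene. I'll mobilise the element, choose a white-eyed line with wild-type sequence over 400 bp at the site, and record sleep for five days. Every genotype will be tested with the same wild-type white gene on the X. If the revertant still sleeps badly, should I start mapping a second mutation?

Eye pigment is the usual worry in behavioural comparisons, but your shared X takes care of that. I'd be more concerned about certifying a whole repaired gene from one short read. Mending a chromosome break probably introduces occasional errors some way off, while leaving the break point itself perfect. Your revertant could therefore be a fresh mutant of the same gene, and its poor sleep would wrongly persuade you that the insertion was irrelevant.

So postpone the mapping. A P excision can leave no remnant and yet carry an indel of a few bases 1–2 kb away, though nobody knows how often. Tile the entire transcript and promoter, with at least 2 kb on either side of the site, and sequence every product from homozygotes, since a gel won't reveal so small a change. Compare with the insertion stock and your background strain. If a new indel holds up in an independent PCR, choose another revertant and put it through the same sequencing before calling it precise.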